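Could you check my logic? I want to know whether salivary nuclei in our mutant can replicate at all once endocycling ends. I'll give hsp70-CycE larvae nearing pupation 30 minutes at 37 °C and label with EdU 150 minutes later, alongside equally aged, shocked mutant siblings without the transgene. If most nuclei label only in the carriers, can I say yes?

You are using a harsh trigger, and those can spoil what they are meant to deliver. Detergent, for instance, can ruin nuclei from thawed shrimp digestive gland, probably because they are already exposed. With hsp70-CycE, the casualty is timing. A 37 °C shock makes entry late and ragged, probably through uneven recovery of transcription, which is why synchrony calls for 35 °C and dissection at 70–90 minutes.

That can mislead only if the conclusion depends on when nuclei start. Yours may well start at different times, but a nucleus that starts late has still shown that it can replicate. The siblings account for leftover natural S phases and for heat alone. Keep your 37 °C shock and 150-minute labelling, and if the result comes out as described, say yes.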